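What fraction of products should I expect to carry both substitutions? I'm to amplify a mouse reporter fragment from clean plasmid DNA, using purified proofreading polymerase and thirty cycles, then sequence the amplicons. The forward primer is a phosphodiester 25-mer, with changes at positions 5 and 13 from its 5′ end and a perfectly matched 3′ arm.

Two changes share one short strand, so I should ask whether anything can part them before they're copied. When a similar oligo edits repair-deficient stem cells, the position 5 change is usually lost, probably to a cellular endonuclease, unless three phosphorothioate linkages sit directly 3′ of it.

That loss needs the cell's machinery, and my tube has none. The polymerase proofreads from the 3′ end, where the primer matches. The whole primer becomes part of the product, and later cycles copy both changes.

I expect nearly every full-length amplicon to carry both. I'll order the ordinary primer, run the standard PCR and sequence from the reverse side.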